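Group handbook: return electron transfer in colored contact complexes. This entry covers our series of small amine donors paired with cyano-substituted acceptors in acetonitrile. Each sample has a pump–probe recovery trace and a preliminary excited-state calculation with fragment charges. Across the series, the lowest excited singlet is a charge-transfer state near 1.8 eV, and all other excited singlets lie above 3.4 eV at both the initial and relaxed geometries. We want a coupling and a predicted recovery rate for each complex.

Use two-state fragment charge difference for this series. Pairwise recombination couplings can be badly inflated when a charge-transfer state mixes with local excitations within a few tenths of an electronvolt, even though the ground state is distant. Our charge-transfer states have about 1.6 eV of clear space above them, so the usual treatment is appropriate.

1. Compute the final states with an optimally tuned range-separated functional, because ordinary functionals often misplace charge-transfer energies.

2. Extract the donor-minus-acceptor charge differences for the ground state, Δq₁₁, and the charge-transfer state, Δq₂₂, along with the transition element Δq₁₂. Take their gap, ΔE, from the same calculation so that all four quantities describe one geometry.

3. Evaluate |V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²]. This gives the coupling between the most charge-localized combinations of the two states, which suffices when neither mixes appreciably with a third.

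4. Check one representative complex, because findings on the influence of extra states are mixed across labs. Diagonalize its charge matrix with a few higher states included, transform the Hamiltonian, and rediagonalize within the neutral and charge-transfer blocks. Expect the coupling between blocks to stay close to the pairwise value.

5. Determine the driving force from relaxed geometries with state-specific solvation. Linear-response solvation can understabilize the ion pair and distort the rate.

6. Calculate the Marcus–Levich–Jortner rate and enter it in the kinetic model with any competing internal conversion. Confirm that the coupling is weak and the states are localized, since tight contact pairs can violate those assumptions.

7. Compare the prediction with the recovery trace. If they disagree, examine the driving force and reorganization energy first, because small errors in either strongly affect inverted-region rates.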